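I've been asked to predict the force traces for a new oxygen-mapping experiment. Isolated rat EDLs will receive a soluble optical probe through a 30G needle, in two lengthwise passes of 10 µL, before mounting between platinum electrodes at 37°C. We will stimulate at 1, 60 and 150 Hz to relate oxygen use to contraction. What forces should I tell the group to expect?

My first thought is to subtract the needle's share of the cross-section, a few percent. But that treats a structure made of long elements as though damage stayed inside the hole. If breaching an element anywhere stops all of it from working, I should be counting the elements along the path.

EDL fibers run at a slight angle and span less than half the muscle, so a lengthwise track meets one after another, probably disabling many. My subtraction would promise too much force, and the group would take the shortfall for probe toxicity.

Geometry won't give me the size of the loss. For that I need the empirical figure, thinly supported though it is: two lengthwise 30G passes cost this muscle about 30% of its maximal specific force. An empty needle does the same, and 20 µL of saline makes no detectable difference.

So I'll forecast 0.7 times our uninjected value at 150 Hz, adding that even 0.60–0.65 wouldn't by itself show toxicity. The 1 and 60 Hz traces may look normal. I'll ask for untreated, needle-only and vehicle muscles, handled for equal times, and replace my 0.7 with our own ratio before we judge the probe against vehicle.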